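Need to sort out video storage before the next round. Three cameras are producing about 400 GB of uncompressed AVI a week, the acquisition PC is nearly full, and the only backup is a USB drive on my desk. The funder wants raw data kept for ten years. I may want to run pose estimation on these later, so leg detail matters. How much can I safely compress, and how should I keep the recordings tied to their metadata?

I'd encode to H.264 with ffmpeg, keeping the original resolution and frame rate. Start with -c:v libx264 -crf 17 -preset slow -pix_fmt yuv420p. This usually preserves legs well and often shrinks clean, static footage twentyfold or more, taking your 20 TB a year down to about 1 TB.

Before deleting anything, encode a few difficult clips at CRF 15, 18 and 21. Compare leg tips during fast movement and, ideally, pose estimates against the originals. Get the funder's written agreement that compressed video counts as raw data. If it doesn't, use lossless FFV1, expecting only a two- to threefold saving.

Your immediate risk is the backup, so copy everything to institutional storage this week. Aim for three copies, one off site, and ask the library about a ten-year archive. Then run a nightly script that encodes, checks frame counts, transfers and verifies checksums before clearing the PC.

Give each recording a unique ID, such as 20250314_cam2_003, and its own folder. Put a matching JSON file beside the video with genotype, sex, age, treatment, start time, temperature, frame rate, exposure, pixels per millimetre and encoding command. Write this at acquisition and build a master index from those files. Film a card showing the ID at the start, so a renamed video can still be identified.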